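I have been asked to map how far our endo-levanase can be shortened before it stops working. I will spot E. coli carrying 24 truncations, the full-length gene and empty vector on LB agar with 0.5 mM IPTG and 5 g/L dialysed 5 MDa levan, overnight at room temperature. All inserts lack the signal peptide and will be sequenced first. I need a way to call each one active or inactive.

Accidental frameshifts are the obvious worry, but sequencing will catch those.

What bothers me more is that I will infer a chemical reaction from the state of its surroundings. If the sign I choose needs anything besides the reaction, some working samples will look dead. I remember that young brain organoids have an enzyme that makes the hormone T3, yet their medium can show none, possibly because the cells keep or destroy it.

My equivalent of hormone reaching the medium would be agar going clear. A truncated enzyme could cut plenty of levan without achieving that, and I would label a dispensable region essential. Even the full-length control could fail.

In fact, E. coli expressing this enzyme turns the agar cloudier, in a wide halo. Concentrated purified enzyme gives a clear centre ringed by turbidity. Perhaps intermediate fragments aggregate, though that is untested.

So I will log turbid and clear zones in separate columns and regard both as candidates, with 20 µg of purified enzyme spotted for reference. I will cut plugs beneath the growth, within each zone, at its border and far away, melt them at 100°C, and run 0.5 µL by thin-layer chromatography. An oligosaccharide ladder, absent from distant and empty-vector plugs, will earn the call "active".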